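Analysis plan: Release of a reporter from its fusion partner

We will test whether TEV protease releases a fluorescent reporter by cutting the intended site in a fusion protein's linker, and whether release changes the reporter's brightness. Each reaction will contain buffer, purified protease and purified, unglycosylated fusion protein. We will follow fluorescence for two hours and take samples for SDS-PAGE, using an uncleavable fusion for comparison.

The usual first choice is to substitute the residue just before the cut, and we will do so by changing the site's glutamine to alanine.

That kind of control misleads when O-GlcNAc transferase both cuts and glycosylates an HCF-1 fragment overexpressed in human cells. There, the substitution itself lowers upstream glycosylation, so cleavage should be blocked with a docking mutant and the result confirmed by deleting the recognition sequence. Our tubes hold only an ordinary protease and a substrate without sugars, leaving no glycosylation to distort.

We will run both fusions at equal concentrations, with and without protease, in triplicate. At each time point, the fraction cleaved will be the summed product band intensities divided by the sum of product and intact fusion bands. Fluorescence will be divided by that of the matching protease-free sample.

Products of the predicted sizes that appear only with the original linker will identify the intended site as the one cut. We will attribute to release any brightness change that tracks those products and is absent from the mutant.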